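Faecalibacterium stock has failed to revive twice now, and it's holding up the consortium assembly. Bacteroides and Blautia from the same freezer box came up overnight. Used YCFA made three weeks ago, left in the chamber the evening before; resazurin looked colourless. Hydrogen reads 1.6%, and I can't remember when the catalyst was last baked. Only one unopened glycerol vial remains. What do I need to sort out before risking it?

Sort out oxygen first. Faecalibacterium is far more sensitive than Bacteroides and generally fussier than Blautia, so their growth doesn't clear the chamber, and colourless resazurin doesn't prove the medium is reduced enough. Replace the catalyst or bake it according to the manual, typically at 160 °C for two hours. Bring hydrogen to about 2.5 to 3.5%, check for leaks, and confirm that oxygen stays near zero overnight, ideally below 10 ppm.

The medium is the next suspect, because cysteine oxidises during storage and a night in the chamber won't restore it. Make fresh YCFA, boiled and cooled under oxygen-free gas, with 1 g/l fresh cysteine and the heat-sensitive vitamins added after autoclaving. Check that it contains about 30 mM acetate, which Faecalibacterium needs for good growth. Equilibrate broth, plates and plastics in the chamber for 48 hours, then confirm a pH of about 6.5 to 6.8, since bicarbonate medium drifts alkaline under low CO2.

The third possibility is a dead stock, especially if both attempts used a previously opened or thawed vial. Once everything is fixed, inoculate whatever remains of it, ideally alongside a live Faecalibacterium culture from another lab. If only the borrowed culture grows, blame the old stock and go ahead. If neither grows, keep the last vial frozen.

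On the day, bring the vial in on a frozen block and open it only inside. Thaw it once and immediately inoculate two broths at about 2 and 10%, plus a plate. Making one broth M2GSC with rumen fluid is a useful hedge. Incubate at 37 °C in stoppered tubes, expect growth in one to three days, and wait a week before giving up. Bank plenty of single-use vials from actively growing culture in reduced 15 to 20% glycerol, and confirm identity by 16S.

If the chamber remains doubtful, take the vial to a lab that grows it routinely, and check replacement lead times now.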